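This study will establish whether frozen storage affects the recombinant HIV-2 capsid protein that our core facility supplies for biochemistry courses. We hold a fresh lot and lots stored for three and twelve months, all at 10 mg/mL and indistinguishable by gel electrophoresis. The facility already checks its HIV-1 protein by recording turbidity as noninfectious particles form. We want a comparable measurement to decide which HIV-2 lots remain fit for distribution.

Lots will be tested in potassium glutamate at pH 7.0. A conventional HIV-1 buffer could lead us to discard good material, because wild-type HIV-2 capsid protein fails to assemble in NaCl, even at 3 M with inositol hexakisphosphate (IP6). With 1 M glutamate, assembly normally begins within minutes. We will also avoid the acidic pH used for HIV-1 cones, which yields mainly spheres from HIV-2.

1. We will first verify the buffer choice by testing the fresh lot in glutamate and in NaCl at matched pH. The evidence is narrow and laboratories disagree, so the preference may not hold for our construct.
2. Each reaction will receive 40 µL of 2.5 M potassium glutamate, 5 µL of 1 M potassium HEPES, 2 µL of 50 mM IP6 and 1 µL of water, with all three stocks at pH 7.0. Acetate will not be accepted as a replacement.
3. We will start the reaction with 52 µL of protein and immediately follow absorbance at 350 nm against a protein-free blank. Recording will continue for one hour at 37 °C, or several hours for a sluggish lot.
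4. If the traces rise too quickly to distinguish, we will repeat every lot at about 0.7 M glutamate.
5. Before centrifugation, we will place 3.5 µL on a grid for 90 seconds, then wash and stain with 2% uranyl acetate.
6. We will spin the rest at 16,000 × g for ten minutes at room temperature, wash the pellet with complete assembly buffer, and compare total, supernatant and pellet on a gel.
7. We will classify at least 50 particles per lot across several grid positions.

A lot will pass if it becomes turbid, pellets and shows ordered cones and tubes. Microscopy is required because protein that aggregated in storage could meet the first two criteria. Small differences in shape counts will be disregarded, since particles settle unevenly on grids.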